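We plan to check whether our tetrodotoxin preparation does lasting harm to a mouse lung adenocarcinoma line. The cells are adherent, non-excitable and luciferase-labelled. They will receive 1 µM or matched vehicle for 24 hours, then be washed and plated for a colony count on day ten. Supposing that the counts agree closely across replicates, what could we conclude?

A short exposure with a distant readout raises the question of whether compensation could conceal an effect in between. In neuroendocrine small-cell lung cancer, this very schedule increases colonies, although continuous block reduces them, probably because silenced cells become hyperactive when released.

That rebound requires cells that fire, so that the blocker takes away activity for which they can compensate. Yours are non-excitable. They have no firing to lose, and no rebound is expected to mask an injury.

You can therefore read the result in the ordinary way. Run the treatment, wash and count as planned, and report the ratio of treated to vehicle colonies with its confidence interval. Close agreement would mean that a day's exposure causes no detectable lasting loss of colony-forming ability in this line.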